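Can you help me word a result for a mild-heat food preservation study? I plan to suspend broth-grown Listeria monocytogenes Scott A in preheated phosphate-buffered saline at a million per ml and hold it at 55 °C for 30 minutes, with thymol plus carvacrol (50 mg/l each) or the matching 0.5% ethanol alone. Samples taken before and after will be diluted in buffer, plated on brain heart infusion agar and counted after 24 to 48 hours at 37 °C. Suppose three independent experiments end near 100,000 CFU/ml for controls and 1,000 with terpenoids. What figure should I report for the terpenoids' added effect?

Let's put the logs on the board: controls fall from 6 to 5, and treated cells from 6 to 3. What we measure, though, is the ability to form a colony. Could carried-over terpenoids suppress that? At 50 mg/l each, further diluted in buffer and agar, they should be far below inhibitory levels.

Now suppose the terpenoids killed no extra cells, but left them too injured to divide within 48 hours. We would see exactly the same plates. That is a real possibility when mild heat meets low doses of membrane-active compounds, and rich agar rescues only some injured cells. If just 1% of the starting cells remained alive but unculturable, treated survivors would number 11,000 per ml, roughly halving the log difference. So the plates could easily overstate killing, by an amount we cannot determine here.

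We should report: "Thymol plus carvacrol reduced culturable counts by an additional 2 log10 CFU/ml (100-fold) relative to heat with ethanol alone, giving total reductions of about 3 and 1 log10, respectively." We should not call that 99% extra killing. That claim would need membrane-integrity and metabolic measurements, together with a resuscitation test at limiting dilution.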